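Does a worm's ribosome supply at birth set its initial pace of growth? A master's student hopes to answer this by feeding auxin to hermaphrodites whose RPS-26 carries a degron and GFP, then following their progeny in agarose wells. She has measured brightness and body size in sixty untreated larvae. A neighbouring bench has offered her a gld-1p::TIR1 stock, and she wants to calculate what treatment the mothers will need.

Use *sun-1p::TIR1* instead, with 250 µM IAA for 24 hours from L4. Protein at hatching equals everything made minus everything removed. Auxin increases removal only where TIR1 is present, so later synthesis can cancel an earlier loss. That might explain why mainly distal *gld-1p* fails even at 1 mM, although the cause is unproven. With *sun-1p*, removal extends into early embryos, leaving a deficit of around a tenth, which she should confirm against untreated siblings. Larval synthesis then refills the pool during L1, so the resulting slow growth must be measured within hours of hatching.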